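When does "nothing happened" mean "nothing can happen"?

Ceramic scaffolds for bone repair can leave red blood cells intact for an hour, yet burst many within a day, possibly because the ceramic keeps releasing ions. The customary short test passes damaging and gentle materials alike.

Likewise, a TANGO2-family protein mixed with oxidised heme can need hours to develop the absorbance peak that shows binding, perhaps because it prefers reduced heme. A prompt scan records a nonbinder. Both tests close before a slow response becomes visible.

**Worked case**

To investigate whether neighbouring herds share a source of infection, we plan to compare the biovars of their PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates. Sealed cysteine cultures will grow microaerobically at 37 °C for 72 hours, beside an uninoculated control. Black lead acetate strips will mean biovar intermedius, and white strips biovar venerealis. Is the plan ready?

One label rests on a signal being absent at a fixed hour, so it will collect the slow along with the incapable. The white strip corresponds to the intact blood cells and the missing peak. Herds that both carry intermedius could appear to carry different biovars, and a real link could be dismissed.

In fact, about a fifth of intermedius isolates have yet to show their H₂S at 72 hours. Mark those negatives as pending and read again at five days, which recovers most. Before comparing herds, test any still negative by L-cysteine transporter PCR: 714 bp indicates intermedius, and 310 bp venerealis.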